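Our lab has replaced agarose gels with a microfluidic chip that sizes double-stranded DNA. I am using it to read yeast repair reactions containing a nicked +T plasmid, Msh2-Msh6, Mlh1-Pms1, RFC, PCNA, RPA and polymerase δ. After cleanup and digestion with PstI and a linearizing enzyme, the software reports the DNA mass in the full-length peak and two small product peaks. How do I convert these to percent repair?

Most people would start by subtracting a well without Mlh1-Pms1. That baseline looks clean but can leave repair overestimated. PstI cuts the insertion-free strand even while the extra T remains. Where Mlh1-Pms1 has incised the other strand within about five nucleotides, the molecule usually falls into pieces that your chip cannot distinguish from repair products.

Give the baseline well everything except polymerase. In particular, retain Msh2-Msh6, PCNA and RFC, which the endonuclease needs. For each well, divide the summed product masses by the product plus full-length linear masses and multiply by 100. Report the complete value, the baseline and their difference. That difference approximates synthesis-dependent repair, although polymerase might have repaired some baseline molecules. Confirm once that the baseline peaks disappear with endonuclease-dead Mlh1-Pms1.

A well without Msh2-Msh6 is also unsuitable for subtraction. The yeast complex can hold back strand displacement by polymerase δ, so removing it may add signal. To establish mispair dependence, load a reaction with Msh2-Msh6(F337A), which binds mispairs poorly but still limits displacement.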